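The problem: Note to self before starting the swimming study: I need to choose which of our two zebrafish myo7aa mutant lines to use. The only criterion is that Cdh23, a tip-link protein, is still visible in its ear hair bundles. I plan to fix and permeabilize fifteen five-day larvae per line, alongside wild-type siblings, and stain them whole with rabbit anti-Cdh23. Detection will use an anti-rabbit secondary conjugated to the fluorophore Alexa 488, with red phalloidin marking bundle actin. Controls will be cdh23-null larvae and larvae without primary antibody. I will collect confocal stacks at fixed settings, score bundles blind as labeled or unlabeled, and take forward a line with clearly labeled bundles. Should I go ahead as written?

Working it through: Whole-mount staining requires that antibody reach the target, that the structure remain recognizable, and that the signal be attributable to the protein. Each needs to hold in a five-day mutant ear.

Access is a reasonable doubt, because the ear is enclosed by this age and phalloidin penetrates more readily than antibodies do. However, the larvae are permeabilized, and wild-type siblings test the whole procedure. Poor penetration, a masked epitope or an antibody that misses the fish protein would leave those siblings blank too, so technical failure would not be mistaken for loss in a mutant.

Structure is the next concern, since myo7aa mutants are known to have splayed bundles. Splaying could spread a small tip signal and make it harder to see. Phalloidin still locates such bundles, and confocal stacks can separate bundle label from protein retained in the cell body. A faint line might be passed over, but the criterion is visible labeling, so that would be a fair outcome. Splaying may also reveal which larvae are mutants, although it is unlikely to bias a call of clear labeling between two coded mutant lines.

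A false positive would be more costly. Fixed tissue can fluoresce green, and otoliths or their overlying matrix might trap antibody. Larvae without primary expose autofluorescence, secondary binding and any leakage from the phalloidin channel, while cdh23-null larvae expose off-target binding by the primary. A green reporter in the mutant lines could confuse Alexa 488 detection, but none is described. Endogenous enzymes and biotin are irrelevant to a directly fluorescent secondary.

Finally, Cdh23 in a bundle does not prove that tip links are intact or that transduction works. The selection makes neither claim, and antibody entry into fixed tissue does not depend on working channels. Fifteen larvae per line, each with many bundles, are ample for a qualitative choice.

No objection survives the existing controls, and confidence in the design is high. Proceed as written and take forward a line with clearly labeled bundles.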